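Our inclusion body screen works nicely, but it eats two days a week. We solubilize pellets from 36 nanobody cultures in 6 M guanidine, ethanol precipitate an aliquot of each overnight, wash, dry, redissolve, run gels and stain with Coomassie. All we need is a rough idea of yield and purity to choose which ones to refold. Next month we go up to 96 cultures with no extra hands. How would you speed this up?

I'd drop the precipitation by taking the gel sample before you add guanidine. You only precipitate because guanidine crashes out SDS, and inclusion bodies generally dissolve well in hot sample buffer.

Resuspend each washed pellet thoroughly in the same volume of potassium-free buffer, and move 10 µL into a PCR plate, mixing just before pipetting because the particles settle. Add 90 µL of 1× sample buffer with 2% SDS and 100 mM DTT, seal, heat at 95 °C for 10 minutes and spin. Freeze the remaining pellets and solubilize only the winners.

Try 2 and 10 µL of a few samples to set the load. Four 26-well precast gels, either 4–20% Tris-glycine or Bis-Tris with MES, will hold all 96, with a ladder and 2 µg of purified nanobody on each for comparison. With a multichannel pipette and rapid Coomassie stain, expect about half a day.

If some pellets resist, use 8 M urea with SDS and DTT at 37 °C. For samples already in guanidine, dilute about 50-fold into sample buffer and load while warm, which works when the stock is several mg/mL. Weaker ones can run on Laemmli Tris-glycine gels without cleanup. Dilute all to 3 M guanidine, add a quarter volume of 5× Laemmli buffer, boil and load promptly. Run at 80 V until precipitate forms in the wells and the dye enters the stacking gel, then switch off, flush the wells and replace the running buffer to clear the salt before continuing. A280 in a UV plate also gives a quick ranking, although nucleic acids and residual Triton inflate it.

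Before switching, run six of this week's cultures both ways, including good and poor expressers, to check that you'd pick the same clones.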